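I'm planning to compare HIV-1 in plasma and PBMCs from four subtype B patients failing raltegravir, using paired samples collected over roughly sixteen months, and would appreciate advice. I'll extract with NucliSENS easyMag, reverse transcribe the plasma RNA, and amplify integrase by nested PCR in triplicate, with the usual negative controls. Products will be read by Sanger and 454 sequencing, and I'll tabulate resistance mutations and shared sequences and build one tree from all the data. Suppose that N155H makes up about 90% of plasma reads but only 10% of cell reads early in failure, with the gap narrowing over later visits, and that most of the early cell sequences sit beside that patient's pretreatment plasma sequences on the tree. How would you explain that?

The two samples report on different periods of the infection. Plasma virions are cleared within hours and come mostly from cells that survive only a day or two, so plasma RNA shows what is replicating now. Under raltegravir, N155H can take over that population quickly. PBMC DNA mostly represents proviruses accumulated earlier in long-lived cells and their descendants, many of them defective or silent. Raltegravir does nothing to remove those already integrated.

Could the gap just reflect sampling of a few templates? Low input can shift percentages, but it would take only a handful of molecules to turn similar populations into 90% versus 10%. Chance also would not readily give a gap in a consistent direction that narrows over successive visits.

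The tree supports a difference in age. Early cell sequences sit beside the same patient's pretreatment plasma because they were laid down by that virus or its close relatives. There is no need to invoke a separate site where wild-type virus replicates beyond the drug's reach. As failure continues, resistant virus infects more cells and some older infected cells are lost, so the mutant share of the DNA rises.

The best explanation is that PBMC DNA is a slowly updated archive that lags behind plasma. Plasma is the better guide to current resistance, and early PBMC genotyping would substantially underestimate it.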